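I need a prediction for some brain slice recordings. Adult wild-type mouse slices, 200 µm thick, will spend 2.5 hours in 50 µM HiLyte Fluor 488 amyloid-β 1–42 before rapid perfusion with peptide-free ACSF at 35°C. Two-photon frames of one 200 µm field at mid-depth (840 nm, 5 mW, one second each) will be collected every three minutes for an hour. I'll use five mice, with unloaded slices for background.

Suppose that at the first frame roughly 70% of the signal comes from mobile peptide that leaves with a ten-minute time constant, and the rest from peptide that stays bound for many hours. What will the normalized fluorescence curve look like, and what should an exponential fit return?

After subtraction of the unloaded-slice background and normalization to the first frame, the mobile pool contributes 0.7 exp(−t/10), with t in minutes, and the bound pool contributes a nearly constant 0.3.

Bleaching from revisiting one field could add a decay that resembles washout. However, the hour contains only 21 one-second frames, at a modest two-photon power of 5 mW, with each spot illuminated only briefly during each scan. Washout removes about 26% of the mobile pool between frames, so bleaching would need to reach roughly 3% per frame to shorten its time constant by even a tenth. The bound pool is more exposed because it is never replaced, but lowering it from 0.30 to 0.27 would still take about 0.5% per frame. Losses at this dose are likely to be smaller, leaving at most a slight tilt in the tail.

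Slow release of bound peptide could also tilt the tail. A ten-hour time constant, for example, would remove only about 0.03 of the initial signal over the recording, which would barely alter the fast phase.

The curve should therefore follow approximately F(t) = 0.30 + 0.70 exp(−t/10), passing through 0.82 at 3 minutes, 0.58 at 9, 0.46 at 15, 0.33 at 30 and 0.30 at 60. A single exponential with a free offset should return a time constant near 10 minutes (a mobile half-life of about 7 minutes), an amplitude near 0.7 and a plateau near 0.3. The sampling resolves the decay well, and six time constants are enough to define the plateau. The offset must be included, since forcing the curve to zero would give a poor fit and a time constant several times too long.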